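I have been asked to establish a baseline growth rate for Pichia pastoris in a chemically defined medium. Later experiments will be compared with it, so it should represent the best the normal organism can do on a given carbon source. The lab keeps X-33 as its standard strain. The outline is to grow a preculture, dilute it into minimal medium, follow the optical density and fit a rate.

First I need to settle whether this baseline describes the species or our strain. For the species, I should use Y-11430, also called CBS7435. X-33 is marketed as wild type, but it descends from mutagenized GS115 and keeps over 70 of its mutations.

For our strain, the medium needs histidine. X-33 also has an impaired His4, C557G, which is good enough for colonies on a dropout plate but slows growth. Minimal medium alone would build that handicap into every later comparison.

So I will supplement the preculture as well as the main culture, starting with 40 mg/L L-histidine for 5 g/L glucose and scaling up for denser cultures. Replicates will receive none, that amount, or twice as much. Hourly OD readings should let me separate lag from exponential growth, where the slope of ln(OD) gives µ. The dose is sufficient once doubling it gains nothing.

How much speed is lost without histidine is not well pinned down, so I will calculate 1 − µ(without)/µ(with) here and file it with the rate, strain and dose.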